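## IL-4 costs you human B cells

In human blood B cells grown on CD40L fibroblasts with IL-21, IL-4 lowers viability and yield. Even 1 ng/mL reduces viability, and IL-4-secreting feeders can cut yield by more than half. It is therefore unsafe to carry IL-4 over from mouse protocols as a survival factor.

With IL-4 present, a low-CD40L feeder clone gives better first-week survival and expansion than a high-CD40L clone, although clonal differences other than CD40L could contribute. Without IL-4, viability is similar on both.

## Setting up the culture

1. On day −1, seed about 4,000 CD40L feeders per well of a 96-well plate in RPMI-1640 with glutamine, 10% FBS, 55 μM 2-mercaptoethanol, 10 mM HEPES, 1 mM sodium pyruvate and 1% penicillin/streptomycin.
2. On day 0, add 1,000 CD19+ B cells and 10 ng/mL IL-21. Omit IL-4 when only cell numbers matter, which avoids its penalty but forfeits IgE.
3. For early IgE, use low-CD40L feeders and add IL-4 with the B cells, starting at 0.1–1 ng/mL. These feeders reduce the penalty and give IgE by day 8.
4. On days 3 and 5, replace half the medium, replenishing IL-21 but not IL-4.
5. On day 7 or 8, count live and dead cells and assay IgE as needed.

Using 4,000 rather than 1,000 low-CD40L feeders roughly doubles yield. With IL-4, the gain is smaller, and denser feeders cost some viability.

## Why it might happen

One possible explanation is that the DNA breaks of class switching arrest or kill cells while strong CD40L signalling pushes them to divide. Alternatively, IL-4 may alter IL-21 and CD40 signalling independently of switching. Omitting IL-4 works either way.

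## Where this applies

These effects hold for healthy-donor blood B cells on NHDF15-derived feeders, with recombinant or feeder-secreted IL-4. The low-CD40L advantage for IgE is an early one. High-CD40L feeders give as much or more IgE at days 11–14, based on one comparison per time point, so compare both for late harvests.

Soluble CD40L, cultures without IL-21, B-cell receptor stimulation, and sorted memory or tonsil cells are untested, so treat IL-4 as a possible cost there. If your system differs, grow replicate wells with 0 or 1 ng/mL IL-4 on each available CD40L source and compare live counts and viability on day 7.

## The default

Leave IL-4 out of expansion cultures. Reserve it for IgE work, and use low-CD40L feeders for early harvests.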